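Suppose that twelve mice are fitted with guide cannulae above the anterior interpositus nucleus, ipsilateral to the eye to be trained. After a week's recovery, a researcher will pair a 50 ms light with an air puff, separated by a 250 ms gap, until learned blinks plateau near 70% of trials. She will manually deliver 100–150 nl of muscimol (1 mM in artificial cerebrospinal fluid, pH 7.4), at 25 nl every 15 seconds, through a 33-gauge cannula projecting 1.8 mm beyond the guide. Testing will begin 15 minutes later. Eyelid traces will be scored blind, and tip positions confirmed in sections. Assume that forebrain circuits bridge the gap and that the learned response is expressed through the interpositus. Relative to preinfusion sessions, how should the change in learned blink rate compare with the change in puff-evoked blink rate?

Muscimol is a GABA-A agonist that silences neurons near the infusion site within minutes and keeps them suppressed for hours. A dose of 100–150 nl at 1 mM should cover much of the mouse anterior interpositus by 15 minutes. Although the forebrain bridges the 250 ms gap, the learned command still leaves through this nucleus, reaching facial motor neurons by way of the red nucleus. The puff-evoked blink uses a trigeminal-to-facial reflex arc in the brainstem, which works without the interpositus.

Could insertion and fluid alone suppress learned blinks? They would have to disable much of the nucleus. A 33-gauge cannula is only about 0.2 mm wide, and this is a small volume of physiological fluid, delivered over roughly 60–90 seconds and given 15 minutes to disperse. Any disturbance should be slight beside the effect of the drug, so it does not alter the prediction.

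Learned blink rate should therefore fall far more than puff-evoked blink rate. In mice with correctly placed tips, learned blinks should drop from about 70% of trials towards the spontaneous level, roughly 10% or less. The puff should still evoke a blink on nearly every trial, even if its amplitude dips a little. The mice remain able to close the eye, but cannot express the learned response until the muscimol wears off.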